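Dear colleague,

One cell fusion assay is meant to measure how well a soluble peptide replaces a receptor's missing end. On the intact receptor's schedule, rescue can look feeble, probably because the shortened receptor engages slowly. A long hold with peptide, just too cool for fusion, reveals much more.

Similarly, indole shields Pseudomonas from an antibiotic, but mutants can seem unprotected at the dose that suits their parent. Some are protected at another dose, possibly because their balance of defence and stress has shifted. In each case, the variant is judged on terms set for the original.

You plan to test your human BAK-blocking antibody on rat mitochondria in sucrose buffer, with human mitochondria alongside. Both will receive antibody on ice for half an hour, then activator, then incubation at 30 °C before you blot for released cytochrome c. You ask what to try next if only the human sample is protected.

Your protocol was also built around the original, and a relative with different needs can fail it despite being capable. Rat BAK is your variant, and the cold step your borrowed schedule. Mouse BAK binds the antibody 14G6 too slowly for ice to work well, possibly because a loop obstructs access. For rat this is only a suspicion, but you could discard a useful reagent.

Before calling it species-specific, pre-incubate both species on ice and at 30 °C in parallel, starting with 0.1 mg/mL antibody for 30 minutes. Unlike fusion, your reaction awaits an activator, so you can hold at assay temperature and add that afterwards. Include warmed tubes without activator, and check binding by native gel shift. If cold was the obstacle, binding and protection should improve together.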